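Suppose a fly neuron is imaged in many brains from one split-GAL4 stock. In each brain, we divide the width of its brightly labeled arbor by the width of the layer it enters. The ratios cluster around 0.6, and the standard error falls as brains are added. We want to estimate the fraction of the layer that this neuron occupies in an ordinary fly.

Write each measurement as normal coverage − driver-induced shortening + noise. Averaging reduces noise but leaves the shortening, which the brains share. Brightness cannot reveal branches that never grew. Such shortening apparently occurs, although its frequency and size are unknown.

Separating the terms therefore requires other genotypes. Compare known cell types in this stock with the same types elsewhere, since shortening across several implicates the stock. Then measure the target, identified by soma and tract, using a driver sharing neither hemidriver. Adopt 0.6 if it recurs. Without confirmation, model both partial and full coverage.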